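A pale colony of the yeast Malassezia furfur is easily written off as a poor pigment maker. On Tween 80 agar, that verdict may be wrong even though the precursor, tryptophan, is supplied. The same strain can darken on other media, possibly because they provide sulfur.

An early plateau in ammonia-oxidising archaea can likewise look like the organism's natural ceiling. Ammonium remains available, but the cells have probably exhausted the pyruvate that protects them from their own peroxide. In each case, a limit of the recipe passes for a limit of the organism.

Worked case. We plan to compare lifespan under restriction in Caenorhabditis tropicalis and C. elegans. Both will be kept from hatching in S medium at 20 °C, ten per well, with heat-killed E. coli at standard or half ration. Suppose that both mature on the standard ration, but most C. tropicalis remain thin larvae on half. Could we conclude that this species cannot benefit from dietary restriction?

The inference judges an animal's capacity on a reduced amount of a modified diet. Such a diet may retain calories while falling below some other requirement. The killed bacteria match the tryptophan and ammonium, while something probably lost in heating matches the sulfur and pyruvate. A small difference in larval needs could thus make one species seem intolerant of restriction, with its adult response never tested.

In C. elegans, sparse evidence indicates that heat-killed food can leave almost no margin: twofold dilution can induce dauer, an arrested stage, against 30- to 40-fold for live food. For C. tropicalis this remains a suspicion. Since no specific supplement is known, check it by rearing larvae on matched live and heated food at 200, 100, 75, 50 and 25 percent of standard for a week. If heating is responsible, live food should yield adults at rations where heated food fails. Then raise both species on a ration that matures nearly all of them, and impose restriction after washing them as young adults.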